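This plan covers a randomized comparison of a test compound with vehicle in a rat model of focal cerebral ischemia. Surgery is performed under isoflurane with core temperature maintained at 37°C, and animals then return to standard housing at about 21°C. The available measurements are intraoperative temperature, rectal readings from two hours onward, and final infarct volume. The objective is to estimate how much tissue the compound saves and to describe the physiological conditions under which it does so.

Postoperative temperatures arise from a balance of heat production and heat loss that stays disturbed after isoflurane has largely cleared. We therefore expect unwarmed animals, including vehicle controls, to reach about 34.5°C around 45 minutes after waking and recover over several hours. Readings that begin at two hours can miss this trough. No offsetting fever will be assumed, because filament-occluded hypertensive rats may average just 37–38°C even when warmed.

Early cooling after stroke is likely but not directly established, so we will first pilot sham and stroke animals with implanted loggers reading every five minutes, alongside cage-side air measurements.

For each rat, we will calculate the minimum, time to minimum, and time below 36°C. We will examine absolute values as well as treatment differences, since matching groups may both be hypothermic. Cooling is protective and might amplify a drug's effect, although that synergy is unproven.

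Any benefit must be confirmed under measured normothermia. Cages will sit half over a 37°C mat for about six hours, with logging through 24 hours and longer warming if required.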